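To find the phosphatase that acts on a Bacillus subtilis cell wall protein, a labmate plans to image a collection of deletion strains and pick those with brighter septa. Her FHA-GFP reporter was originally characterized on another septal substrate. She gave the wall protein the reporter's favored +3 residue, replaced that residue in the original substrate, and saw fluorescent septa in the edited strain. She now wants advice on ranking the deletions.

A ranking made now could identify regulators of the original substrate and credit them to the wall protein. Editing +3 need not release one partner or capture another, because recruitment may also rest on a separate surface or on which phosphosite is most available.

She should first replace each phosphothreonine with alanine in the edited strain, checking morphology in the screening medium. If the old site still controls the signal, she should model the reporter with both intact phosphoproteins and use the interfaces and predicted aligned errors to locate additional contacts unique to the old partner. She should alter those on the substrate alone, the reporter alone, and both together. Fainter septa support a contact only when phosphorylation and reporter abundance are preserved and aggregates are absent. If FHA domains with other preferences also follow the old partner, its supply of phosphothreonine may be the reason.

Moving the extra surface with the motif, or choosing another domain, is worth trying without the old site, though success is unproven. Screening should wait for a signal that requires the kinase and the wall protein's threonine.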